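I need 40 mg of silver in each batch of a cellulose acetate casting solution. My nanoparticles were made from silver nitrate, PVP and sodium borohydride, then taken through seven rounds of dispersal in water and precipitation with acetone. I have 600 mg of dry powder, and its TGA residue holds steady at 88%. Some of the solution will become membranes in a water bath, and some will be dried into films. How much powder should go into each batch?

Dividing 40 by 0.88 gives about 45 mg, which may supply too little silver. Borohydride ends up as sodium borate, and each acetone addition can precipitate it afresh, so seven rounds do not prove purity. The salt loses water during TGA but stays behind with the metal. Your powder is at most 88% silver.

Work through the following steps, giving priority to the fourth.

1. Collect an X-ray diffraction pattern over roughly 5 to 90° 2θ with copper radiation. Inspect the region below the first silver peak, near 38°, for borates such as tincalconite, a sodium borate hydrate.

2. Fit every crystalline phase by Rietveld refinement. The resulting fractions omit polymer and amorphous borate, and strong absorption can make silver's share come out low.

3. Estimate the silver fraction as w = R × S / (S + 0.69T). R is your residue of 0.88, S and T are the silver and tincalconite weight fractions, and 0.69 is the share of tincalconite left after dehydration. If, for illustration, S were 0.80 and T were 0.20, w would be 0.75 and you would need about 53 mg. There is too little evidence to assume those proportions for your batch.

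4. Digest a weighed sample in nitric acid and determine silver by plasma emission, atomic absorption or thiocyanate titration. Divide 40 mg by this measured fraction to get the amount to weigh.

5. Compare the assay with 0.88. A match supports a pure silver residue, whereas a lower value calls for boron and sodium analysis. Loss below about 200 °C may be hydrate water, but borate can be present without it.

6. If you want the salt gone, use dialysis, ultrafiltration or centrifugation in plain water, and assay again before dosing.

Your water bath may leach borate out of the membranes, while the dried films should retain it. Either product would be short of silver if you weighed out too little at the start.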